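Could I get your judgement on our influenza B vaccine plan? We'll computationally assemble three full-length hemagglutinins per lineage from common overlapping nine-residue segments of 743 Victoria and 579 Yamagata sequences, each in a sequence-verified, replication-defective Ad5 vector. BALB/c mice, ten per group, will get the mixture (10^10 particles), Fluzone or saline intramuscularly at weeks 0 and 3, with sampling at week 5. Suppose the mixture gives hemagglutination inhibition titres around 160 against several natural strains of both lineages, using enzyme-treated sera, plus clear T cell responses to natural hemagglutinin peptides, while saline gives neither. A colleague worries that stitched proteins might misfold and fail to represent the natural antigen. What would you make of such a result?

For this result to mislead you in the way your colleague fears, misfolded proteins would have to produce both readouts. That is possible for the T cell responses, since peptides are processed from unfolded protein too, and sequence verification says nothing about folding. Hemagglutination inhibition is much harder to explain away. It requires antibodies that recognize the native head on natural virus and obstruct receptor binding, largely through conformational epitopes. Grossly misfolded protein is very unlikely to give titres around 160 against several strains of both lineages. That also fits the design, because recombining closely related sequences within a lineage keeps naturally occurring residues in their usual positions.

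Could something else inhibit the assay while saline stays negative? Enzyme treatment removes the usual nonspecific serum inhibitors. Saline does not control for the vector, but antibodies to Ad5 have no reason to block influenza hemagglutinin, and innate responses should have subsided two weeks after the boost. A vector effect of this size is implausible.

What your controls really cannot see is one failed component hidden by the others. One or two good proteins per lineage could account for the titres, and a correctly folded head does not prove an intact stem or fusion activity. This is possible, but it matters only if you claim that all six are functional or necessary. For that, you would test each construct separately for surface expression and binding by conformation-dependent antibodies.

I would take the result as good evidence that the mixture presents native-like hemagglutinin head epitopes and induces functional antibodies against the tested strains of both lineages, along with T cells recognizing natural sequences. Misfolding does not undermine that conclusion, and I would proceed with the plan. Any advantage over Fluzone depends on that group's results at the doses used, and protection itself remains to be shown.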